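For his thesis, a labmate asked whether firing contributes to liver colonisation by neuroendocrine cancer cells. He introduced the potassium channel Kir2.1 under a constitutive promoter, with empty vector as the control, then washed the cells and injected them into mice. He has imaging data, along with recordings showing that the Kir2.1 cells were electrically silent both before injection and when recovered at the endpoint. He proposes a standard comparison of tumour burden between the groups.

His comparison is sound. Washing before injection becomes a problem when it removes a reversible blocker, because cells that have adjusted to inactivity may rebound in the animal and grow faster. Here the inhibition comes from a channel that the cells keep making. It cannot be rinsed away, and the endpoint recordings confirm that it lasted.

He should compare the imaging curves as planned, treating each mouse as one replicate. A lower burden in the Kir2.1 group would carry its usual meaning, supporting a role for electrical activity in colonisation.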